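Conditions that suffice for an easily triggered system can leave a more demanding one silent. The yeast complex HOPS links artificial vesicles containing 1–2% of the lipid PI3P. Its relative CORVET looks inactive on that recipe, yet works with about 10% in a suitable lipid mixture. The borrowed recipe turns a higher requirement into apparent inability.

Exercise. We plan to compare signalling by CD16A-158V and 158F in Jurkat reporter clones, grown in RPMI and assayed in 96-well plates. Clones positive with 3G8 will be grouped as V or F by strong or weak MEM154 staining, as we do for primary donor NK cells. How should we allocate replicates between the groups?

Solution. The groups depend on a criterion imported from other cells. Donor cells, like HOPS, respond readily, whereas the clones may, like CORVET, fall short. V clones would then enter the F group, blurring any difference however many wells were run.

For Jurkat this is a suspicion. In NK-92 transfectants, however, MEM154 can stain 3G8-positive V cells weakly despite typing donors correctly, probably because receptor is scarce. Weak staining therefore cannot establish F, and no equivalent of extra lipid is a proven fix. Sequence each clone's cDNA across residues 48 and 158, with parental and no-reverse-transcriptase controls. Then spread replicates evenly over independent, sequence-assigned clones with similar 3G8 signals.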